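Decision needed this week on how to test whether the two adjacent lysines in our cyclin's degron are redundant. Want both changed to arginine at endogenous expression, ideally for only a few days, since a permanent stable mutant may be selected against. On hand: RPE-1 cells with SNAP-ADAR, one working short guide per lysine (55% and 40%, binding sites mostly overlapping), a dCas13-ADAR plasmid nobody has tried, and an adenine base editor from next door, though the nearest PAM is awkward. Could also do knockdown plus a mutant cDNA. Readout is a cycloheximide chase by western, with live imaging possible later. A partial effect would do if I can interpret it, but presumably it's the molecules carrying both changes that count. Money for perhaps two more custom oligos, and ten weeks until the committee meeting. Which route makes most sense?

I'd co-transfect the two guides you already have. Short SNAP-ADAR guides seem to bind, edit and leave, so overlapping sites need not compete. That gives you both changes at endogenous expression for just a few days. It isn't established for every pair, so check yours first.

Independent editing would give about 22% doubles (55% of 40%), with 40% the ceiling at those yields. Check the first A of each codon for bystander editing, which would give glutamate or glycine.

- In weeks 1 to 4, mix the guides at their validated doses and compare with each alone, matching total dose with a non-overlapping guide that also recruits the enzyme. Sequence cDNA amplicons at 24, 48 and 72 hours, since Sanger traces won't show whether the edits share a molecule. I'd proceed at about 20% doubles or better.
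- In weeks 5 to 8, compare a control guide, each single and the double in three independent chases. Start about 48 hours after transfection, or redose then and start at 72 if the protein turns over slowly. Sample at 0, 0.5, 1, 2, 4 and 6 hours, and measure editing in parallel wells.
- Keep the last two weeks for repeats.

If editing drops only with the overlapping partner, stagger the guides or order one covering both lysines, with a C opposite the middle A of each codon and the unmodified window extended over both. Save the second oligo for a redesign. If it drops with any partner, titrate the total dose.

Redundancy predicts near-normal decay in the singles and a slowly decaying fraction in the double. That fraction may exceed the RNA editing percentage because stable protein accumulates. Synchronize the cells and chase when the cyclin is normally degraded, or a cell cycle shift could pass for stabilization.

Start cloning doxycycline-inducible, siRNA-resistant wild-type, single and double mutant cDNAs now, and switch to them if doubles are still low at week 4. Every molecule then carries the intended changes, and a fluorescent tag would suit later imaging, but you must titrate expression to endogenous levels. They are also the better test if the double shows nothing, since other lysines may take over.

I'd skip the untested dCas13 and the base editor, which is permanent and poorly positioned.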